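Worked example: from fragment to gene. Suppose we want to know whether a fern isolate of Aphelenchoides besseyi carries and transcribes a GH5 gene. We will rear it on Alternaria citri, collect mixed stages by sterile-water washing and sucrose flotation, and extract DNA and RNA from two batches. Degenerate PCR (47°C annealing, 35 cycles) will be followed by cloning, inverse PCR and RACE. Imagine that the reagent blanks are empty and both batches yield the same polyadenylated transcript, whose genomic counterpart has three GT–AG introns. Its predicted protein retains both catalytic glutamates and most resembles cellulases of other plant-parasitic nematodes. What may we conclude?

Let's list whose nucleic acids could be in the tube: the nematode's, those of its associated bacteria, and those of the fungus it eats. Empty blanks clear our reagents, but they say nothing about organisms arriving with the worms, and two batches could share the same passengers.

We take bacteria first. Washing and flotation won't remove them all, many carry GH5 genes, and 35 cycles of permissive PCR could amplify a minor contaminant. If we had only the initial fragment, this would be a serious concern. But we have a genomic sequence with three GT–AG introns and a matching polyadenylated transcript from which they have been removed. Bacteria lack spliceosomes, so they cannot reasonably account for that pair. The splicing also shows that our cDNA came from processed RNA rather than carried-over genomic DNA.

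Alternaria deserves a separate look, because fungi do splice, polyadenylate and make GH5 enzymes. Here we rely on sequence affinity. A fungal contaminant should most resemble other fungal proteins, whereas ours most resembles cellulases of plant-parasitic nematodes, a group distinct from typical fungal GH5 enzymes. We would need the food fungus to carry an unexpectedly nematode-like gene, which is far less likely than the nematode carrying it. PCR on a fungus-only culture would be an easy confirmation, but the reading doesn't hinge on it.

We may conclude that this fern isolate of A. besseyi carries a GH5 gene and transcribes it in mixed-stage populations reared on the fungus. With both catalytic glutamates retained, it probably encodes a functional cellulase. Enzyme activity, the stages and tissues expressing it, and any role in parasitising ferns remain to be shown.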